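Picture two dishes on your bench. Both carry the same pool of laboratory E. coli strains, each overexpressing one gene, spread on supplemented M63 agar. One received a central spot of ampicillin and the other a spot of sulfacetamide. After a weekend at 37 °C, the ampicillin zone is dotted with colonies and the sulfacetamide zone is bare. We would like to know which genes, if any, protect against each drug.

These patterns form as drug diffuses outward and each cell grows at whatever rate its local dose permits. Cells near the rim meet little drug and quickly make a lawn. A resistant cell further in may be only partly protected, and under a sulfonamide it can divide so slowly that its colony takes days longer to appear. The same strain may grow perfectly well without drug.

So you cannot yet say that nothing protects against sulfacetamide. The ampicillin dish shows that the pool is alive, but its timetable does not transfer. More replicates read this morning would all share the same error.

What should you do? Pick from the ampicillin dish now. Photograph the other, label it inconclusive, and score it on day seven beside an empty-vector parent plate of the same age, which reveals background growth. Sequence the colonies, require two separate ones per gene, and give your retests a full week too. Nobody has pinned down the shortest adequate wait, so count daily if you want to see when the excess over your control stops rising.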